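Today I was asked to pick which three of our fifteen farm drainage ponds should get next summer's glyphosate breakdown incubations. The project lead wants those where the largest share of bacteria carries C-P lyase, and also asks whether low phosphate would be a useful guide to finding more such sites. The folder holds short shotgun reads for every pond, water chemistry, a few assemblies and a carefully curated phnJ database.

First I must count several required subunits and see whether they agree, before ranking anything. Even with good references and cutoffs, phnJ can read roughly ten times higher than a gene it nearly always travels with, and can follow the opposite gradient. Ranking on it alone could send us to the ponds with the most background.

1. I'll use phnI, phnJ and phnM, confirming their co-occurrence in reference genomes and recording extra copies, especially of phnM. I'll leave out phnW, which isn't specific to this pathway.

2. I'll search for each separately. Its prevalence is (hits ÷ gene length ÷ mean copies per carrier genome), divided by the mean of (hits ÷ gene length) over several universal single-copy genes.

3. Within each pond, I expect partner ratios close to one. Counting error and the spread of the single-copy genes tell me roughly how close.

4. I'll tabulate best-hit taxonomy by gene and pond, distrust lineages abundant for one subunit but absent for another, and redo the calculation with those common to all three.

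5. Wherever a gene is in excess, I'll tighten the identity cutoff, search its suspect reads against a general protein database, look for pileups on one stretch of reference, and inspect neighboring genes in the assemblies. A fix that works should pull the partners together.

6. I'll test each gene against phosphate and recommend it as a guide only if all three concur. Two could share the same misleading lineages.

7. Where they still differ, I'll hand over every estimate and rank provisionally on the lower ones that make taxonomic sense.

False matching is an inference, and thin references might instead be depressing the lowest gene, so I'll let these data identify the outlier. Even a consistent shortlist reflects only genetic capacity. The incubations will have to show whether any glyphosate is broken down.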